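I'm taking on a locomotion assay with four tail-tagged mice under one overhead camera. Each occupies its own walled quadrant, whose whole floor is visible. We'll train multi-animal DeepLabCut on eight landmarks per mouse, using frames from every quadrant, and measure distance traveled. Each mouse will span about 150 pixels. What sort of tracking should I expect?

Resolution is the usual concern with a shared camera, but 150 pixels is ample for eight landmarks.

A fixed group of marked animals does remind me of this mode's trouble with crowds. It loses points during contact, probably while allocating them among overlapping bodies, and additional labels scarcely help. In that setting, a single-animal project with a separate set of parts for each tagged mouse can get more points right.

That trouble needs bodies to meet in the image, however, and mine are kept apart by walls. No nose will ever lie across another mouse's back, so there are no contact losses to recover.

I expect nearly complete tracks with stable identities once the network is trained. I'll build the multi-animal project in the normal way and calculate the distances.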